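**Handout: choosing an endpoint**

A hasty reader would say that old rat brain slices have lost much of their ability to weaken synapses, since four hours after cutting they respond far less than younger adult slices. By six hours, for uncertain reasons, the gap nearly closes. Equal waiting times can make a laggard look defective.

**Exercise**

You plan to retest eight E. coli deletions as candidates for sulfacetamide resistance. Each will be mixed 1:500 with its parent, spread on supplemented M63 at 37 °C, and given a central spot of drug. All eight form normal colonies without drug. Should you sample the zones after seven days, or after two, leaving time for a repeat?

**Solution**

The shorter option judges hindered cells by an unhindered pace. The lawn is the younger slice, ready early, while the partly inhibited mutant is the older one, still catching up. Two short runs could both reject a true hit, and normal growth without drug won't warn you.

Choose seven days. Sulfonamide-resistant colonies can need about a week inside the zone, although 48 hours is enough with other drug classes. Incubate parent-only plates equally long, and regard earlier blanks as undecided. On day seven, test four colonies from each zone. Recovering the mutant three or four times is strong confirmation.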